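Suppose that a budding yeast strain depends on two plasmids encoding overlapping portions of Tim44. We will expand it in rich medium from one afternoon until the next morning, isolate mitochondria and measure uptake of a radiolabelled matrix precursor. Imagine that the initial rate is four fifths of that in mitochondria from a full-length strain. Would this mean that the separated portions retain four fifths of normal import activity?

That conclusion requires the mitochondria to contain only the split protein. We can see why by following how the measurement arises.

First, consider what the culture demands. A cell must have Tim44 function, which either the two fragments or an intact copy can supply. Survival therefore does not guarantee the intended genotype. In this strain, full-length protein can reappear after one night in nonselective medium. Recombination between the shared sequences is one possible source, and contamination or carry-over of the wild-type plasmid is another.

Second, consider growth. The split strain is slower than the full-length strain. In a simple exponential model, the ratio of intact-gene cells to split cells after time t is R(t) = R(0) × exp(d × t), where d is the difference between their specific growth rates. With d positive, any intact-gene cells gain ground.

Third, consider the assay. Let f be the fraction of mitochondria from those cells, and assume that they import at the control rate, defined as 1. If the true split rate is s, the measured rate is m = f + (1 − f)s.

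Fourth, rearrange to obtain s = (m − f)/(1 − f). For our supposed m of 0.8, s is 0.8 if f is zero, but only 0.5 if f is 0.6. The same reading thus fits quite different defects, and the import assay cannot tell us f.

Fifth, keep f as small as possible. Select for both markers on every plate and in every culture, including the final expansion. Use glucose medium at 30°C and harvest in log phase. This combination gives mitochondria without detectable full-length protein. Selection is a likely reason, although richness, growth phase and sampling may also matter.

Finally, check the material. Immunoblot each preparation beside a full-length control with antibodies recognising both fragments and intact Tim44. Discard split preparations showing the intact band, and calculate relative activity from the rest.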